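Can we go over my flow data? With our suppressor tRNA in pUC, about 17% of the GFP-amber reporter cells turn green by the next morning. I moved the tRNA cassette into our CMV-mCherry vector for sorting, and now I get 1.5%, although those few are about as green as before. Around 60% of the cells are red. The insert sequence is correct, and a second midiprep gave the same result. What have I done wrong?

Most likely the problem is sharing a plasmid with CMV-mCherry. A strong Pol II cassette can sharply reduce output from a Pol III gene on the same molecule, so far fewer cells turn green, even though those few look normal. Delivery is fine at 60% red.

Go back to your pUC construct and co-transfect the marker for sorting. Use about nine parts pUC-tRNA to one part mCherry, and most red cells will carry both.

To check that this works in your cells, compare equimolar transfections of the pUC construct, the new construct, and the pUC construct plus empty mCherry vector, topping up with empty pUC. If the mixture restores the green percentage, the problem is the shared plasmid. If it also fails, look at compensation or competition from strong mCherry expression.

1. If you need one plasmid, test a weaker Pol II promoter. If the tRNA cassette lies between CMV and the polyA signal, or just beyond it, also move it into the backbone, keeping its original flanks and terminator. Moving alone may not be enough, and flipping it is unlikely to help.

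2. The tRNA dose may also have dropped, since a larger plasmid gives fewer copies per microgram. If only the reddest cells are green, dose may be limiting. Match molar amounts, read again at 48 hours, and consider two to four tandem cassettes, preferably in pUC, since CMV can suppress those too.

3. Overcompensation could be hiding green cells, though their unchanged brightness makes this less likely. Check with single-colour controls.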